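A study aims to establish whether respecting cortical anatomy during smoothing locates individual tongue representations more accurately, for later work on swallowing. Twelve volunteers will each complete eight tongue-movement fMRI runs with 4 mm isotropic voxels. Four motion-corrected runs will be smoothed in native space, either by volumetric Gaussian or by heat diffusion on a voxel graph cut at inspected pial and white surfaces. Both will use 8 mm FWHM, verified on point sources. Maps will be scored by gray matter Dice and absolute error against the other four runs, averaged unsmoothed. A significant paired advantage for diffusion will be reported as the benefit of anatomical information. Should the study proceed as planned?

The held-out runs provide independent noise, and leaving them unsmoothed avoids building either kernel into the reference. Native space and inspected surfaces also limit anatomical errors. But an unsmoothed reference retains fine detail, including repeatable vascular signal and any tongue-locked motion artefact, so a method can score better simply by averaging less. Whether it does depends on how noisy the four input runs are.

Matching point-source FWHM looks as though it settles this, but it fixes only one feature of a kernel. With 4 mm voxels, 8 mm spans just two samples, and discrete heat diffusion need not have the same peak and tails as a sampled Gaussian. Cutting the graph adds a larger difference. Cortex is thinner than these voxels, so the gray matter graph may contain narrow chains and poorly connected voxels. A kernel can extend 8 mm along such a chain while averaging far fewer voxels than a Gaussian ball.

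Diffusion could therefore win because it respects sulcal boundaries, or because it smooths less and stays closer to an unsmoothed target. Dice and absolute error are both sensitive to that, and scoring only gray matter doesn't separate the explanations. Nor does the paired test, since the same difference in smoothing could recur in all twelve volunteers. The planned result would compare two pipelines, but would not establish that anatomy produced the advantage.

Separating them requires no additional scanning. Run the same diffusion on an uncut graph, and choose its duration so that it reduces noise variance in the scored gray matter by the same amount as the cut version. You can set that using simulated noise, without touching the held-out runs. This holds the algorithm and overall amount of averaging constant while removing the anatomical information.

Keep the acquisition, but make that noise-matched comparison the primary test before proceeding. If the cut graph still wins, report that anatomical constraints improve agreement with independent tongue maps. If it beats only the original Gaussian, report a pipeline difference and leave the anatomical benefit unestablished.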